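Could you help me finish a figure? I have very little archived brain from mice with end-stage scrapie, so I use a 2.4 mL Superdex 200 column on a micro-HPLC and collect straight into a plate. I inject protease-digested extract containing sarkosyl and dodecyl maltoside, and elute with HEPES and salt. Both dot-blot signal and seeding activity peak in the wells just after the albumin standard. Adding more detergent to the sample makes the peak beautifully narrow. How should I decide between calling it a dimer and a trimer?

Hold off on both labels until you have sedimented the material. Your small column has the same kind of matrix as a full-sized one, where large prions seem to adsorb until trailing micelles free them near albumin. Sharpening with extra detergent fits that explanation. The mechanism is inferred, and other labs' experience is mixed, so check your own extract.

Spend your scarce material first on iodixanol velocity gradients. Run the injected extract and the peak wells alongside monomer and size standards, with detergent in one gradient. Match each sample's density to the top layer so that particles cannot pile up and reaggregate at an interface. Real dimers and trimers will remain near the top. Such small species can predominate in early infection or freshly amplified material, but end-stage particles are mostly hundreds of kilodaltons to megadaltons, depending on who measures them.

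Then complete these checks.

1. Assay wells from before the void to well beyond the micelles, naming them by volume alone.
2. Inject a matched detergent blank. If you add light scattering and the blank reproduces the peak, do not credit that mass to protein. Micelle concentration is (total detergent − critical micelle concentration) / aggregation number, and can exceed particle concentration ten thousandfold.
3. Add both detergents to the mobile phase. Movement toward the void suggests adsorption and need not mean reassembly.
4. Compare seeding before and after a 300 kDa filter. A steep drop supports large particles, though membrane binding can contribute.
5. For a rough mass, spin extract and standards without a gradient at several forces for one fixed time. Find where each top-to-bottom supernatant concentration ratio reaches 0.5, fit the standards' log mass against log force, and extrapolate. Elongation and lipid probably make the answer low.

If column and centrifuge conflict, put the sedimentation bound in your legend, with tissue source, stage and standards. If you run out of material first, write "size undetermined, probably large multimers".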